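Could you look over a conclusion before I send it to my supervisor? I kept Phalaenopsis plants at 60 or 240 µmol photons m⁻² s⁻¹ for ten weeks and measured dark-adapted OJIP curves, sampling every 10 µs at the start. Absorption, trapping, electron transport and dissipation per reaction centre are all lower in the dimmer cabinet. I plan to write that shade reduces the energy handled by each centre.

All four fluxes falling together points to their shared initial slope. Greater photosystem II connectivity in shade flattens that slope, which could even reverse your ranking.

Using each trace's readings at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), calculate:

- VJ = (FJ−F50)/(Fm−F50)
- W = (F100−F50)/(FJ−F50)
- WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
- C = (WE−W)/[VJ×W×(1−WE)]

Multiply that trace's fluxes, calculated with F50 as origin, by 1 + C. Retest and show both versions. The corrected values are model estimates, so describe any lost or reversed difference as model-dependent.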